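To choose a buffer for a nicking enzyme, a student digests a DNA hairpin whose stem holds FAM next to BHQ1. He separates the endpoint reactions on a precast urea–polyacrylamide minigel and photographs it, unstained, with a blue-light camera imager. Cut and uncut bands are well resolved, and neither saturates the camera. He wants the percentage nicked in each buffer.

**1. Why not start by correcting with the hairpin's solution quenching ratio?**

That could greatly underestimate nicking. Besides unfolding the hairpin, denaturing PAGE can largely disable BHQ1, probably chemically. Uncut probe may exceed half the product's brightness per mole.

**2. What works instead?**

Image equimolar cut and uncut standards alongside the samples, and call their cut-to-uncut signal ratio f. Using background-subtracted bands, calculate 100 × cut/(cut + f × uncut).

**3. Could he borrow someone else's f?**

No. Evidence is sparse, and his probe and gel may retain more quenching.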